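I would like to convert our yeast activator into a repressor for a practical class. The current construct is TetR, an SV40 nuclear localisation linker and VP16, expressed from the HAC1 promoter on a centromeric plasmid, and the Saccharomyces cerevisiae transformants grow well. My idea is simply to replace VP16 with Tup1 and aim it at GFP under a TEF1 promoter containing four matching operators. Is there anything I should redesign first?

Replace VP16 with Tup1 just as you propose. Such swaps become risky when the binding domain is Zif268, whose nine-base site turns up by chance around the genome. Carrying Tup1 or the Sin3 C-terminus, it can block colony formation despite being harmless as an activator, probably by silencing essential genes. Your construct already uses TetR, whose 19-base operator is not expected by chance, and TetR–Tup1 supports normal growth. No redesign is needed. Pick colonies after the usual two or three days, and compare GFP with the same reporter lacking repressor.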